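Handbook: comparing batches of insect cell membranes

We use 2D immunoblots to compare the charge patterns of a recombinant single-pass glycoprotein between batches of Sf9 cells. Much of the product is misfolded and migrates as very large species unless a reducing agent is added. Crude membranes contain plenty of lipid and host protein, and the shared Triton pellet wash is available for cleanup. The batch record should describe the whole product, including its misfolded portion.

1. Lyse without detergent, preclear at 800 × g for 5 minutes and collect the membranes. Harder preclearing can remove aggregates.
2. **Do not use the Triton wash.** Rinse with detergent-free buffer or skip washing. Triton can enlarge anchored, disulfide-linked aggregates until they resist sample buffer, hiding the misfolded portion.
3. Mix the drained membranes directly with 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. Start with 0.5 mL per gram of cells. This supplies denaturants and reductant together with the detergent.
4. Centrifuge at 16,000 × g for 45 minutes at 20°C, since smaller aggregates settle slowly.
5. Boil the residue in 4% SDS with DTT and blot equal proportions of residue and extract. The extract's fraction of the combined signal is your recovery. This guidance rests on limited yeast evidence, so check any wash against unwashed Sf9 membranes.
6. Add ampholytes to 0.5%, run the extract and blot the 2D gel, because soluble protein can still focus poorly.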